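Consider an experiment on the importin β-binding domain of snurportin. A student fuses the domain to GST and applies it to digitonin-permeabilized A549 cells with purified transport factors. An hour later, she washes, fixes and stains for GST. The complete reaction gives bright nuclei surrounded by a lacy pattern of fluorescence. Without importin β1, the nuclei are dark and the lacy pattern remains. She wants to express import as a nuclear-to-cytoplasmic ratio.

The lacy signal survives washing and needs no receptor, which points to cargo adsorbed on cytoplasmic remnants. Taking the ratio now would understate import. Although keeping all detergent away from nuclei seems prudent, it leaves this background in place.

The remedy is 0.01% Triton X-100, about 0.16 mM, in the transport buffer. Dose matters: nuclei can exclude antibodies and accumulate cargo at this level, whereas 0.25% opens them. The student combines the detergent with 2 µM Ran, an energy-regenerating system, and cargo, importin β1 and NTF2 at 1 µM apiece. She incubates for 60 minutes at room temperature and scores 30 or more cells.

Because the practice rests on narrow, qualitative evidence, she also runs unblocked and 1% BSA reactions. BSA tends to be slightly less effective, and a tenth of that amount cannot be assumed to work. She verifies integrity by staining for PARP without the usual permeabilization, expecting signal only in a 0.25% Triton control. Antibodies report only on molecules of roughly 150 kDa, so she also tests a cargo-sized dextran. She then uses the cleanest condition that preserves the barrier.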